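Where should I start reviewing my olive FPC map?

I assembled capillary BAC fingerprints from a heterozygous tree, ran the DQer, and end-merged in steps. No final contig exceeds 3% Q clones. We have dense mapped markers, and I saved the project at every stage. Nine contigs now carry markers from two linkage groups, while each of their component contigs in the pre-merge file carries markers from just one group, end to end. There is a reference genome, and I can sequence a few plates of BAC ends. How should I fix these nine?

Most people would begin with the weakest end-merges, and for your nine contigs that is right.

That approach fails when unrelated regions share enough bands to join in the initial build. Such joins can survive the DQer and stricter rebuilding, often leaving about 20% or more questionable (Q) clones. However, your starting contigs each belong to one linkage group throughout, and nothing is Q-rich. These conflicts entered during merging, so proceed as usual.

1. Use the saved projects to find the round in which each conflict first appeared. Work from the loosest cutoff toward the strictest.

2. Locate the junction and count the clones supporting each linkage group. If an assignment depends on a single clone, retest it. Correcting that marker or removing that clone may let you keep the contig.

3. Where doubt remains, sequence the ends of several clones on both sides. Mask repeats and align the reads, accepting unambiguous pairs in consistent orientation no farther apart than about twice your mean insert length.

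4. Reverse the merge when two or more clones anchor to one chromosome and two or more to another. Restoring the earlier contigs should be all it takes.

5. Check that each restored piece maps to a single region, and log the rejected merge so that it is not repeated.

6. Spend leftover wells on other late merges, since linkage group conflicts cannot reveal joins between distant parts of one chromosome. Apparently duplicated clones that land on the same interval may just be allelic, and are no reason to cut.

Experience with Q fraction as a predictor is mixed, so low values do not certify the rest of your map. You can check by including a few randomly picked contigs on the same plates.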